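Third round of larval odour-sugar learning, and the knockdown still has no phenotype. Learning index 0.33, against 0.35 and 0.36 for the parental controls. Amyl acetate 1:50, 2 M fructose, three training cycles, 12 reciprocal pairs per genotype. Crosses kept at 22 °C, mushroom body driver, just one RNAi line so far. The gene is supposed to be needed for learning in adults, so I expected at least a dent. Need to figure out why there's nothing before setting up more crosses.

My best bet is that the knockdown is too weak. GAL4 is less effective at 22 °C, and many single RNAi lines do little. Your control scores are healthy, so the assay is working, and another identical round is unlikely to help. Rear all genotypes at 27 to 29 °C, add UAS-Dicer-2 if it's a long hairpin, and get a second, non-overlapping line. The larvae will develop faster, so pick feeding third instars by stage.

Next comes the driver, since some adult mushroom body drivers are weak in larvae or label mainly alpha/beta neurons, which only appear around pupariation. If so, switch to OK107 or 201Y. Third, three cycles with 2 M fructose give near-plateau learning, which can hide a partial defect, so try one cycle or 0.2 M fructose. Twelve pairs can also miss a small dent, so aim for about 20 next time.

To tell these apart, try one-cycle training on larvae you already have and set up just two diagnostic crosses. Cross the driver to UAS-GFP and look for strong Kenyon cell expression at the age you train. Cross the RNAi to a ubiquitous or pan-neuronal driver at both 22 and 29 °C, and run qPCR on larval brains, because a knockdown confined to the mushroom body would be diluted by other cells. Poor GFP implicates the driver, knockdown only at 29 °C implicates temperature, and none at either implicates the hairpin. If you have an antibody, staining your present larvae is quicker and also reveals lingering protein.

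If that leaves it unresolved, test a viable mutant as larvae, or use tissue-specific CRISPR. It's also worth checking whether the adult result came from shock learning or longer-term memory, as the gene may be dispensable for immediate sugar memory. Normal learning in a null, even with weak training, would persuade me that larvae don't need it for this task.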